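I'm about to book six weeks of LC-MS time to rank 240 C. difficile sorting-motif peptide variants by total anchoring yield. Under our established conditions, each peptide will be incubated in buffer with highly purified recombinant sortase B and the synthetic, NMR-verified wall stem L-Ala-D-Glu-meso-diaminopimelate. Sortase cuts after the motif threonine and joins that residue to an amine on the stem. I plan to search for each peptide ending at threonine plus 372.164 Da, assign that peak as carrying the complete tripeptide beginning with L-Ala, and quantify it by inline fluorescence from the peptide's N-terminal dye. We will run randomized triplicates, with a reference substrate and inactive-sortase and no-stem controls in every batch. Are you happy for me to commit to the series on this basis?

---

Let's check the mass first. Alanine, glutamate and diaminopimelate, joined by two amide bonds, come to 390.175 Da. Attaching that to the threonine carboxyl loses another water, giving 372.164 Da over the truncated peptide's free acid, so your number is right.

A mass gives composition without order, though. Could the adduct be something else, such as Glu-diaminopimelate-D-Ala? That would weigh exactly the same, and with material from cell walls I would take it seriously. But it needs a longer stem and enzymes to trim it. You are supplying an NMR-verified tripeptide to highly purified sortase in buffer, so I can't see a credible route to it.

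Then there is the question of which amine reacts. The free stem offers the alanine amino group as well as the diaminopimelate side chain, and the products would be isomers. That would matter if you were claiming the native linkage. Both contain the complete tripeptide, however, and both count toward total anchoring yield, so your assignment and ranking hold either way.

What about variants that are cut readily but mostly hydrolyzed? Their product lacks the added mass, so it won't be called anchored, and losing substrate that way is a real part of their yield. An unrelated species that happened to match the mass or fluoresce at that retention time should appear in the inactive-sortase or no-stem controls, the latter covering hydrolysis products too.

That leaves comparability across 240 sequences. Ionization could vary considerably, but you are using the mass spectrometer for identity and a shared dye for quantity. The dye sits on the N-terminal fragment that is retained, so each product carries one label, and its response should be far more uniform than ion counts. Drift over six weeks is covered by randomization and the reference in every batch, and the reaction conditions are already established.

None of these doubts gives me a reason to change the design, and I'm confident it measures what you want to rank. Yes, book the time and run the series as planned.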